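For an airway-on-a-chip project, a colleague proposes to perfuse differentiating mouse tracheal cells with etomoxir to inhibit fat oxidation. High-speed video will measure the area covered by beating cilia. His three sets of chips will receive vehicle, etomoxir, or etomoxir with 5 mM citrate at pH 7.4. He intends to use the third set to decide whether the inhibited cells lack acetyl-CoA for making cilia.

Citrate at 5 mM lowers ciliated cell transcripts in mouse airway cultures on its own, even at corrected pH, which might reflect feedback on fat oxidation. Sparse cilia in the third set could therefore mean either that citrate gave no benefit or that its harm concealed one.

Not every laboratory gets the same answer, so he should check with his own video readout. That means adding citrate-only chips, matching the vehicle for sodium and pH, recording day 0, and using at least three independent cultures. If citrate reduces the beating area, he should try lower doses. Should one prove harmless, he can repeat the rescue and then measure acetyl-CoA. Failure weighs against shortage only if that dose restores the pool under etomoxir.

He should also inhibit SLC25A1 and ATP citrate lyase individually, without etomoxir. Cutting this cytosolic acetyl-CoA supply can reduce ciliation, though results are mixed, so a negative needs confirmed depletion and an attempt with knockdown or BMS-303141.

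I would approve the run once the citrate-only chips are included.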